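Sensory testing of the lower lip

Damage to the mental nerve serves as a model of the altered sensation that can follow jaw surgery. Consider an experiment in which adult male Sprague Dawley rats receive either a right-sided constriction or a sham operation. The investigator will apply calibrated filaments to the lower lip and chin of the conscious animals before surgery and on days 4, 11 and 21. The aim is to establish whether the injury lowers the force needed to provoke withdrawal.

A free rat turns to inspect an approaching filament, so paw technique serves poorly here. Hand feeding occupies the animal and exposes its chin, but thresholds during feeding average roughly 16–32 g. **The series must therefore extend to 40 g**, since stopping at 15 g would truncate many readings.

1. Train each rat for about 12 days to rear and eat a sweet biscuit steadily from the fingers. Withdraw the food at any snatch, because snatching resembles a response. Submissive animals may need a cagemate present.
2. Obtain three baselines and confirm that they lie within range. Allow for losing about one rat in twenty through food refusal or consistent responses to the weakest filament.
3. With ethical approval, fast overnight, test in the home cage next morning and then feed. Keep fasting and rewards constant, and omit the first postoperative day.
4. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g. Beginning at 8 g, press perpendicular to the skin, away from the midline, until the filament just bends.
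5. Count flinches and fast withdrawals as positive, and slow turning or sniffing as negative. Repeat ambiguous trials.
6. Descend after a positive and ascend after a negative, gathering six responses around threshold per side. Assign a flagged 40 g if nothing evokes withdrawal.
7. Calculate grams as 10^(X + kδ), where X is log10 of the last force, δ is 0.20 and k is Dixon's tabulated value.
8. **Compare each side with its own baseline and with shams.** The intact side's threshold can approximately double within three weeks, creating asymmetry although the injured side is unchanged.

Constriction may cause no mechanical hypersensitivity at all. The procedure has support from only one laboratory, in males over three weeks, and its range may not suit rats that are not eating, which makes the baseline check essential.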